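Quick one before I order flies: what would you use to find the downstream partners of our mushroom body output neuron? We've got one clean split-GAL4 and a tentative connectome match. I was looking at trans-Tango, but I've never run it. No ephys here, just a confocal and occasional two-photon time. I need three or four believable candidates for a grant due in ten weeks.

I'd take the candidates from the connectome and use trans-Tango as supporting evidence. The connectome can give you a ranked list this week, which is enough to write the grant around.

First, firm up the match. Register a few confocal stacks to the JRC2018 template and compare them using NeuronBridge or NBLAST, checking the dendritic compartment and axon terminals by eye. If it's a published Janelia split, the assignment may already exist. Then pull the outputs from neuPrint and FlyWire, grouped by cell type. Favour partners with at least 10 to 20 synapses that recur across datasets and hemispheres, receive a good share of their input from your neuron, and have available drivers.

Order trans-Tango now, because it takes only one cross but is slow. The original version works best at 18°C, so allow about three weeks for development and two to three for ageing. With shipping and staining, you'll probably get one round. Set up several crosses, include a control without the driver, and stain for GFP, the HA-tagged postsynaptic reporter and nc82. Dissect a few flies early, since dense labelling can make cells hard to identify. A missing partner doesn't rule out a connection.

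In the same order, get LexA lines for your best candidates. If the stocks come together in time, express CsChrimson in your neuron and GCaMP in one partner, feed about 0.4 mM all-trans retinal for three days in the dark, and image on the two-photon with a no-retinal control. Check the transmitter first, as GABAergic and glutamatergic outputs may inhibit and show little in a quiet cell. GRASP is the confocal-only alternative for testing a named pair.

Combining those transgenes can take two or three generations, so I'd propose the functional test as an aim. A confirmed match, consistent synapse counts and a trans-Tango image would make a convincing preliminary figure.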